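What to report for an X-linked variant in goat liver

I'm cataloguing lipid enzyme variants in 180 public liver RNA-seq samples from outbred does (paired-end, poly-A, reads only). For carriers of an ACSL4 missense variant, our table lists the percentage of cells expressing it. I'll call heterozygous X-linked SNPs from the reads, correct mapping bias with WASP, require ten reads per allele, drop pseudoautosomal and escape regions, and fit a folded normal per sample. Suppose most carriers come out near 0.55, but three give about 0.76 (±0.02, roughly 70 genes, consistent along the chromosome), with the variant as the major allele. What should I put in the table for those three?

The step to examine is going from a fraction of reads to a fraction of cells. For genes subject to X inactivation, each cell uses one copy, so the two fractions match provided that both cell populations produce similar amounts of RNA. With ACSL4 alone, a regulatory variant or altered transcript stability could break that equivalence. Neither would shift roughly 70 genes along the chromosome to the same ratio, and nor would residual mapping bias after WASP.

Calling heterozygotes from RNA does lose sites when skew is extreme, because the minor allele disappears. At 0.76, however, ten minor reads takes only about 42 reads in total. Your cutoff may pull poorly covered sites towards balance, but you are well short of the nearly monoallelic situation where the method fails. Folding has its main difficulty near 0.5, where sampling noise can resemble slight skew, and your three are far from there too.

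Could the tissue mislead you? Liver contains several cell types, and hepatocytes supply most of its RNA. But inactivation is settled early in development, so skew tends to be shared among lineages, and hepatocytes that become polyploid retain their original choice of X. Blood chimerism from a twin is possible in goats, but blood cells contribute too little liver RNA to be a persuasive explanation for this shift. But do you know that each library holds one doe's RNA, or that the imbalance is confined to the X? These are public reads without genotypes, and you are examining just one chromosome. Pooling or heavy contamination could combine a heterozygote with a homozygote, giving 0.75 at equal shares with no skew in either animal. That would recur along the whole chromosome, so neither 70 agreeing genes nor a narrow interval excludes it.

Skewed inactivation predicts balanced autosomes, which you can test with the same reads. Repeat the calling, filtering and fitting on the two autosomes nearest the X in size, including a few of your 0.55 samples to establish the baseline.

For now, list the three as "X-linked allelic imbalance, 0.76". Convert that to about 76% of cells only where both autosomes look balanced, below roughly 0.60 after folding. If either is higher, leave that sample's percentage out, since whatever shifts the autosome may also be shifting the X.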